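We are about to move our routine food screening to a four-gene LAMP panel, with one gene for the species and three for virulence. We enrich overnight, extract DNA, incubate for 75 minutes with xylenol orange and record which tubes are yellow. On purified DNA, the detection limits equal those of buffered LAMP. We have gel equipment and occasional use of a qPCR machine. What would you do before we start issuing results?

Test each of the four genes separately in spiked food. Your tubes turn yellow only when amplification drives the pH from roughly 8.5 to under 6.7. In a food extract, one primer set may make product yet stop short of that point while the others work. Neither purified DNA nor a strong positive control rules this out.

1. Take food known to lack the targets, and spike replicate portions with a tenfold series from 1 to 10,000 CFU. Enrich and extract them as you would real samples.
2. Record the colours, run those same reactions on a gel, and test the extracts by qPCR or buffered LAMP. Open finished tubes well away from your setup area.
3. Interpret the disagreements. A ladder without yellow means the readout failed. Detection by the independent assay alone suggests poorer amplification.
4. Flag every gene whose limit is worse by colour. Watch slow primer sets closely. A missing loop primer might contribute, although that explanation is untested.
5. For flagged genes, try 90 minutes, and titrate the dye from 0.03 to 0.12 mM on weak positives, which excess dye can mask. Validate any change and recheck your negative controls.
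6. On routine samples tested both ways, calculate sensitivity as the number positive by both methods divided by all qPCR positives, with a confidence interval. Some misses may reflect qPCR's lower detection limit. With few positives, a nonsignificant difference does not show equivalence.
7. Whenever the species is present, retest colour negatives for flagged or unvalidated genes, ideally by qPCR or buffered LAMP. A gel can expose hidden product, but an empty lane is less conclusive. If you cannot retest, write "not detected by colour, unconfirmed".

Evidence on the size of this loss is thin, so rely on your own spiking results. Genes that match the reference in your food need no routine confirmation.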